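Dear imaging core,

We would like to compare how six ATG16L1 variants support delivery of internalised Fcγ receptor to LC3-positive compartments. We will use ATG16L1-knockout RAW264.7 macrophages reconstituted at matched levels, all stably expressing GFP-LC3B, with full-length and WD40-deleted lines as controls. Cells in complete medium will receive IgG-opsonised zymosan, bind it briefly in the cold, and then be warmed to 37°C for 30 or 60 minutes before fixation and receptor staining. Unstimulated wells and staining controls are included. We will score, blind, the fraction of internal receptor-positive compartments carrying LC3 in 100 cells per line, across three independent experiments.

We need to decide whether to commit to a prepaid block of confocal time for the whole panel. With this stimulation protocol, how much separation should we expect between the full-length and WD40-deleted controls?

The separation depends on which route puts LC3 on the compartment. The WD40 domain of ATG16L1 is largely dispensable for conventional autophagy, but it is needed to attach LC3 directly to single membranes such as the phagosome. So I am asking whether your stimulus sends the receptor down that second route. IgG-opsonised zymosan should do so well. It clusters Fcγ receptors, forms a true phagosome and provokes a strong oxidative burst, which favours ATG16L1 recruitment through the V-ATPase. Small soluble immune complexes would leave me less certain, but you have a particle, and RAW264.7 cells are well suited to the response.

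Could conventional autophagy blur the difference? The deleted line should still make autophagosomes, and these could overlap small endosomes by chance. However, complete medium keeps that background modest, your unstimulated wells will show its level, and a rim of LC3 around a particle several microns wide is hard to confuse with a neighbouring dot. Zymosan also engages other receptors, but their route to phagosomal LC3 needs the same domain, so I would not expect a bypass.

Timing could mislead because the LC3 coat is transient. Cold binding synchronises uptake, though, and 30 and 60 minutes should cover the period when it is most evident. Some receptor will be recycled or degraded by the later point, which I expect to reduce the number of scorable compartments more than the contrast. Because you score a fraction of internal compartments, modest differences in uptake should matter little. Matched reconstitution deals with ATG16L1 dosage, and the staining controls cover zymosan autofluorescence and detection of the opsonising antibody.

I therefore expect a large separation, with LC3 on a substantial share of full-length phagosomes, plausibly some tens of percent at the better time point, and the deleted line close to background. I am confident of the direction and fairly confident of a severalfold difference, though less sure of the absolute percentage. One hundred cells per line in three experiments should resolve that comfortably and leave room to recognise variants with substantial partial defects.

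I would book the block and run the panel as planned.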